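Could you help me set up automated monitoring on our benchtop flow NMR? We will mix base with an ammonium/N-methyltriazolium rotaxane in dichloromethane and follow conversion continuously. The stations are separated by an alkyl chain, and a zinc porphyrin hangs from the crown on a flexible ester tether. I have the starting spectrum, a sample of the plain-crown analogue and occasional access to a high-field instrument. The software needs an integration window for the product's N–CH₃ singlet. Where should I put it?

Start with a generous window about 0.6 ppm downfield of the starting methyl signal. A window copied from the plain-crown shuttle would lie upfield and could report no conversion while the switch works perfectly.

The likely reason is that the protonated dication is compact. Electrostatics and π-stacking bring the porphyrin against the vacant triazolium, shielding its methyl. When base sends the crown there, the fold loosens, and the methyl loses more shielding than the crown supplies. A lower field does not change this shift in ppm.

1. Model what the porphyrin can reach in each state. Your alkyl spacer can bend back, and even a short tether can form a turn.

2. Verify switching at high field without using the methyl. Look for changes of about +1.5 ppm at the triazolium C–H, +0.7 ppm at its adjacent CH₂ and −1.2 ppm at the CH₂ groups flanking the ammonium. Then center your window on the methyl position in that verified sample.

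3. Switch your plain-crown analogue under matching conditions. Its methyl should move upfield. In the porphyrin compound, changes of 0.1–0.4 ppm far from both stations would further suggest folding.

4. If you need the geometry, run repeated CREST searches with GFN-xTB on both states. Retain closed, half-open and open conformers, sorted by solvent-accessible surface area and contacts at zinc.

5. Rank those conformers by G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can change their order. Obtain populations by normalizing exp(−ΔG/RT), and see whether the populated structures account for the methyl shift.

The pattern is known for only a narrow family of compounds, and the folding explanation is mainly computational. Trust the direction, but let your own measurement in step 2 fix the final window.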